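A parasitologist would naturally assume that washing out hydroxyurea lets a liver fluke's stem cells divide again. After prolonged high doses, however, dividing cells stay scarce for days, possibly because they have died. A true stem-cell gene may then be rejected because its expression fails to rebound.

A neuroscientist may similarly wait the customary three weeks for a virally delivered calcium indicator to appear. Yet mouse cerebellar interneurons near the injection can degenerate within two weeks, for unknown reasons. Both routines presume that the cells outlast the treatment.

**Exercise**

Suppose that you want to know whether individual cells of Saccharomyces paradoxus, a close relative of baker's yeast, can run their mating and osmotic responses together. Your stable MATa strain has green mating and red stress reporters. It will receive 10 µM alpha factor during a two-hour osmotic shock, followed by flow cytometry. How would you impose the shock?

**Solution**

The design presumes that cells survive a sustained pair of stimuli, and wherever that presumption fails, damage can be read as a selective response. The paired stimuli correspond to the long drug treatment or indicator expression, and the yeast to the vanishing cells. Dead yeast stop making reporter but can fluoresce red, which would falsely suggest that the stress pathway shuts out mating.

The analogy cannot choose a solute. For that we need a particular fact about baker's yeast: two hours with this pheromone dose leaves about a third dead in 1 M sorbitol, but only about 6% in 0.75 M KCl. The mechanism is unresolved, so the same difference is only a suspicion in its relative.

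Start with 0.75 M KCl. Pilot no treatment, pheromone, salt and both, counting several hundred cells in 0.01% methylene blue before treatment and at two hours. If deaths are substantial, let the single treatments guide which dose to lower. Run reporter-free cells to reveal false red signal, and exclude dead cells independently of either reporter.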